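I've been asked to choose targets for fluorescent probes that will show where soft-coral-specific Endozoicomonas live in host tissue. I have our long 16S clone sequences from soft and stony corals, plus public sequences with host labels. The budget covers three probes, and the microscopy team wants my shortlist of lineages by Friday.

I need real lineages before I pick targets. Endozoicomonas can hold divergent 16S copies, so a pooled tree could have me ordering two probes for the same cells. I'll find positions that repeatedly separate copies within finished genomes, type our clones and the public sequences there, and drop unclear ones. Working within one type may cost a third of the data. I'll then build Bayesian, likelihood, and parsimony trees. Since perhaps two-thirds of splits could differ, only soft coral clades surviving in all three will make my shortlist.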